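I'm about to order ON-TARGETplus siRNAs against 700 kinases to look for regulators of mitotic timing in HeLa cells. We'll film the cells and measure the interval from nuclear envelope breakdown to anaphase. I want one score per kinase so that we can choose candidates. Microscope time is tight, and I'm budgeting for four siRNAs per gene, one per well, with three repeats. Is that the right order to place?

Order for a pilot first. Mixing a gene's four siRNAs can rank HeLa kinases as reproducibly as averaging them separately, with a quarter of the wells to film, although not every lab finds this. Film a plateful of random kinases both ways, twice. Correlate each format with averaged independent siRNAs from a second vendor, and bootstrap the difference over genes. Buy singles if they clearly win, and enlarge the pilot if it is uninformative. If the interval excludes a meaningful loss from mixing, screen pools in duplicate and use the freed microscope time to test hits with new sequences.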